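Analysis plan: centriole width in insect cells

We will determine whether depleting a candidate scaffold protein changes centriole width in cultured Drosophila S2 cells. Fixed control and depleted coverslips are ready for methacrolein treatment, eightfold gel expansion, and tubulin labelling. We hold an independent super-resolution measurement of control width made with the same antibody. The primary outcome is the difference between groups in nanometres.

Conversion to nanometres requires centrioles and gel to enlarge equally. Prolonged anchoring breaks that assumption, reducing expanded diameter by around 15% at 20 minutes and a third at three hours. Giving both groups the same long incubation would not guarantee that the error cancels, because depletion could alter how the structure swells.

Every coverslip will therefore receive a separate, timed anchoring step of 8 minutes in 0.1% (v/v) methacrolein at 37 °C, followed immediately by three PBS washes of 5 minutes. Preparations falling outside 7–10 minutes will be repeated.

Support for this interval is narrow and may not transfer to S2 cells. Before comparing groups, we will measure about 20 end-on control centrioles at one axial position, confirm unbroken staining, and divide their mean diameter by our independent value. A quotient that differs from the gel factor will trigger anchoring tests at 3, 7, 10, and 20 minutes, followed by adjustment of denaturation. Once the factors agree, we will apply that condition to both groups and divide each diameter by its own gel's factor.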